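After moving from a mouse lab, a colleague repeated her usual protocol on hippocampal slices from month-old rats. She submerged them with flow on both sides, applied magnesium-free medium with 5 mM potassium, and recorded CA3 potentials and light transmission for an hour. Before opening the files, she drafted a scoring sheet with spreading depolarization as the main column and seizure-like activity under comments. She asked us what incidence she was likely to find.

She will probably find few or no spreading depolarizations (SDs), and seizure-like events in somewhere between half and nine tenths of her slices. Carrying over her mouse experience is natural, but identical solution and hardware do not make the species equivalent. Mice give SD in roughly four fifths of slices with this flow arrangement, and a fifth with flow only on top. Submerged rat slices mostly just seize, including those from juveniles.

She should give seizure-like events the main column, scoring burst trains faster than 1 Hz. A second column should hold any SD, identified by a DC deflection of a few millivolts with a bright front creeping across the slice. She should not relax that definition to recover her familiar rate, since small shifts with near-simultaneous brightening indicate seizures.

An empty SD column would not imply poor slices. The rat evidence is modest, however, so she should run mouse tissue on the same rig to confirm detection. She can then report zero in n slices with a 95% upper bound around 3/n, higher if outcomes cluster by rat.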